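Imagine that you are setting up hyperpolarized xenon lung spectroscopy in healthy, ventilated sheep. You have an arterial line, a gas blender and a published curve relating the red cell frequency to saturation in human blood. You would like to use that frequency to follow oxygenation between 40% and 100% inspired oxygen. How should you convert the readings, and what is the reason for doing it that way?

The signal comes from xenon that crosses the alveolar wall and enters red cells, where its frequency responds to oxygenation. In human blood, more saturation means a higher shift, so you might predict a rise and then a plateau. Healthy ventilated pigs break both predictions. Their shift drops about 2 ppm between your two settings, with arterial blood saturated throughout.

Why? That isn't established. Hemoglobin differences might explain the direction. Oxygen pressure itself might explain the continued fall, but the limited evidence leaves room for anesthesia time or leftover gadolinium. We can exclude reference drift, which would carry the membrane peak along too.

My advice therefore rests on the pig behavior itself, and you must find out what sheep do. Before any contrast, scan on 40%, 100% and 40% again, at constant inflation. Measure arterial oxygen pressure each time, and take the last scan only once it has returned to baseline. Watch the gap between the red cell and membrane peaks. If it moves and comes back, build a sheep curve against pressure. Until then, shelve the human curve and compare scans only at matched oxygen.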